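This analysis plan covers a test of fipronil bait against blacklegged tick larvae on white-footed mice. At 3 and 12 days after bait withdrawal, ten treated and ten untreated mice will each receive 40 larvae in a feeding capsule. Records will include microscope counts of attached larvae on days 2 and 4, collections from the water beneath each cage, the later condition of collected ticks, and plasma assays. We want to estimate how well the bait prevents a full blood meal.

The primary endpoint will be replete larvae recovered per mouse. Each moat will be searched twice daily from infestation through day 4, and longer while live larvae are feeding. At each time point, efficacy will equal 100 × (C − T) / C, where C and T are the control and treated means. We will hold the larvae for about eight weeks and repeat the calculation with molted nymphs.

The decline in attached larvae will not be reported as efficacy. Microscopy misses many feeders, dead larvae remain attached, and newly visible larvae conceal departures. When protection is incomplete, subtraction can overstate it by roughly ten to twenty percentage points. That range rests on little evidence and will not serve as a correction.

The mouse will be the unit of replication. Because one underdosed animal can supply every survivor, we will report how many mice yielded replete larvae and plot individual yields against plasma fipronil sulfone. We will also verify that every control yielded replete larvae and compare the fraction of applied larvae accounted for between groups. Conclusions will apply to capsule infestations only.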